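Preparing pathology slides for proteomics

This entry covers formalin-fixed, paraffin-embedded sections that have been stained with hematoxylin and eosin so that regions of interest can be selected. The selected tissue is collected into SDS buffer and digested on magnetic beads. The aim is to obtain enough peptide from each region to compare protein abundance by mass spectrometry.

1. Keep DTT and iodoacetamide out of the lysate. Using them there can cut peptide yield by as much as 80%, probably owing to eosin.
2. Bind proteins to the beads in about 70% acetonitrile, then wash with 70% ethanol twice and acetonitrile once. Cleaning at this stage restores near-normal yield.
3. Only afterward, reduce, alkylate and digest in ammonium bicarbonate, because washing after alkylation may come too late.
4. Assay peptide yield against matched unstained tissue, since evidence beyond human brain is lacking and equal injections mask losses.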